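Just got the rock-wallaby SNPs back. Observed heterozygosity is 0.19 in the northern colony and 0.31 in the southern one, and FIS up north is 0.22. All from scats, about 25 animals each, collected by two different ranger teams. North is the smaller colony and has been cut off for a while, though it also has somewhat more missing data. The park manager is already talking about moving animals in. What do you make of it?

I wouldn't move animals on these numbers yet. The north may well have lost diversity, but high FIS alongside more missing data makes allelic dropout my first suspect, especially with different teams collecting. A small, isolated colony mating at random loses heterozygosity while its FIS stays near zero.

Your figures imply northern expected heterozygosity of about 0.24, so part of the gap could survive correction. I'd check these in order:

- Plot individual heterozygosity against missingness. If it falls as missingness rises, suspect dropout, and compare the colonies again using only high-quality samples and the same well-called loci.
- Regenotype about ten samples per colony in triplicate, including poor ones. Heterozygotes that flip to homozygotes measure dropout directly. Ask both teams about scat freshness and storage, too.
- Remove repeat samples of the same animal, then look for family groups or separate outcrops, since pooling them can raise FIS.
- See whether a few loci drive the deficit, which suggests null alleles, and drop those.

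If quality remains doubtful, recollect fresh morning scats under one protocol, or get ear biopsies from a few animals. For scats under about two hours old, try shaking each in lysis buffer to collect the surface cells, then promptly freezing just the liquid. This can leave far fewer missing calls than freezing or drying scats to shave later, but check it on a few rock-wallaby samples first.

I'd tell the manager that genetic rescue is plausible and planning can begin. If expected heterozygosity and allelic richness remain clearly lower in clean data, there is a good case for it even if FIS falls to zero.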